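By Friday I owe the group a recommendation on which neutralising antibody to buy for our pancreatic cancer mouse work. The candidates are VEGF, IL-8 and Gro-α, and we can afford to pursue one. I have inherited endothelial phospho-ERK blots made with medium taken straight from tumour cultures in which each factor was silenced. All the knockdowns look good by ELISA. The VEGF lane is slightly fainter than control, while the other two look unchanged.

Ranking the antibodies from these blots could discard two useful targets for no good reason. The medium went on neat, and if it saturated ERK, whatever ligand survived silencing, together with everything else the tumour secretes, could keep a band dark. I cannot yet read an unchanged lane as a lack of contribution.

Before ordering, I need a curve for control medium: neat, 1:5, 1:20, 1:50, 1:100 and onward until the band fades, with lysis at 5 minutes. I will settle on a dilution where the signal has just left its plateau but remains strong. Then I will repeat the whole knockdown panel at that one dilution in serum-free medium, using independent collections and several siRNAs per target. I expect partial losses at best, since many things activate ERK.

A candidate makes my shortlist if its loss lowers the signal and recombinant protein, restored to the diluted control concentration, brings it back. My recommendation will show both neat and diluted results. It can justify a choice for the mice, but whether a tumour needs that factor will remain an open question.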